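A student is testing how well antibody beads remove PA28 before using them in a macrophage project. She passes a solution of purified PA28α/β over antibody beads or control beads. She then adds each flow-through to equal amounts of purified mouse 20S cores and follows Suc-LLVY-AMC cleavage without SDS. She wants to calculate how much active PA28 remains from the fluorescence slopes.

Begin by asking which particles produce the signal. In macrophage gradients, cleavage can stay nearly normal after PA28 loss, possibly because 19S-capped particles dominate, although that explanation is untested. Cells can also replace missing LMP7 with β5. Such samples need blots for both proteins. Here, every well receives the same purified cores, with no 19S caps and no subunit replacement, so the ordinary activity calculation applies.

1. While little substrate has been consumed, fluorescence rises in proportion to AMC release. Subtract the slope of a substrate-only well to obtain the rate v.

2. Cores alone cleave at a basal rate v0. PA28 binds them and opens their entry gates, adding a rate that depends on its active concentration P. Thus v = v0 + g(P).

3. Well below saturation, the added rate is approximately proportional to P, giving v − v0 = kP. The constant k is shared because the cores, substrate, buffer and temperature are identical.

4. Write this equation for the antibody flow-through, with rate va, and the control flow-through, with rate vc. Dividing one by the other cancels k, so the fraction remaining is R = (va − v0)/(vc − v0).

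5. The fraction removed specifically by the antibody is 1 − R. If va lies halfway between v0 and vc, about half the active PA28 remains.

6. Check the proportionality by assaying serial dilutions of the control flow-through. Results with PA28 are mixed across laboratories and preparations, so confirm that these cores respond well beyond replicate scatter. If the curve flattens, dilute both flow-throughs equally into its linear region.

7. Assay each flow-through without cores to confirm that it contributes no cleavage itself, and calculate R for independent bead treatments to estimate its uncertainty.

The student can then report the remaining active PA28 directly from her slopes.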